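## Peptide in the next injection

At least one acidic peptide (33 residues, pI about 4) reportedly carries over into the next injection in C18 reversed-phase HPLC with an acetonitrile gradient and 0.075% trifluoroacetic acid. This reportedly happens at higher peptide concentrations, and is more evident in samples with little or no protamine than in those with more.

The usual response is a stronger gradient, but carry-over reportedly persists when the final acetonitrile level rises from 66.5% to 98%. Relying on that change alone risks counting one sample's peptide in the next.

Protamine might form ion pairs with the peptide, but this is unproven. It could instead block surfaces where the peptide sticks.

## Spiking standards and samples alike

By default, run blanks after concentrated injections. If you need to reduce carry-over, spike every standard and sample with 75 µg/mL protamine. This is a workable recipe, not known to be better than other remedies or to remove carry-over completely. The peptide and protamine reportedly give well-separated peaks. Samples that already contain protamine will still hold more in total than standards containing only the spike.

For particle formulations, one workable preparation is two 2-hour spins at 20,817 g and 4 °C, transferring the supernatant between them. Then spike the separated supernatant.

## Free oligonucleotide and other peptides

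Without oligonucleotide, this peptide at 100 µg/mL in water stays clear even with 300 µg/mL protamine. With free oligonucleotide, protamine forms particles even at about one-fifth of the oligonucleotide's mass, so watch spiked samples for cloudiness. With other acidic peptides, columns or instruments, both the carry-over and the benefit of protamine are unproven, so check your own setup.

## Deciding whether to spike

Start without protamine, since it may coat the system. After a clean blank, inject your highest standard, a water blank and then a 75 µg/mL protamine-only blank, which could release peptide that water leaves behind. Once both blanks run clean, repeat with the standard spiked.

If spiking makes evident carry-over negligible or raises the standard's peak area, with clear mixtures and resolved peaks, spike all standards and samples and confirm recovery in one real sample. Otherwise, skip the spike and, for any carry-over, try needle washes and run blanks until they are clean.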